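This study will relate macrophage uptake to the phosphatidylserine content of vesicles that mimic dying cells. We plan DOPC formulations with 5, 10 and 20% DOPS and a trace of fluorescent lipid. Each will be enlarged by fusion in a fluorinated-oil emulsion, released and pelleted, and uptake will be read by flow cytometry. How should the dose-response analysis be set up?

The dose that cells encounter comes from whichever lipids remain after emulsification, release and collection. With 84:15:1 DOPC/DOPG/rhodamine-PE processed through FC-40 droplets, DOPC and dye are kept roughly a third as well as DOPG. Our formulations may behave differently, so we will check them before using recipe percentages as doses.

Paired input and finished samples of every formulation will undergo LC-MS/MS with EquiSPLASH at 0.05 μg/mL per lipid. Relative retention, r, will be the finished-to-input ratio of standardized signals, normalized to DOPS. We will include the fluorescent lipid because it sets vesicle brightness, marking its value as approximate if no standard matches.

Formulations with unchanged ratios will proceed uncorrected. For any that shift, we will first try a pilot enriched in the poorly retained lipids, calculated from target fractions tᵢ as xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Processing will stay fixed. Each pilot will be reanalyzed, sized and counted, because a new mix may alter retention or fusion.

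Uptake will be plotted against the measured DOPS fraction of each finished batch.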